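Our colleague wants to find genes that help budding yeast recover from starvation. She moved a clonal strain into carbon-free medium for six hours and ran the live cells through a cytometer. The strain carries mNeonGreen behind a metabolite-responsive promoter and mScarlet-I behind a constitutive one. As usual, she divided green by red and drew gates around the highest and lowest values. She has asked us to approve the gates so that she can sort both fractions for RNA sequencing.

Yeast deprived of glucose differ in intracellular pH, with a subset turning strongly acidic, and those cells lose mNeonGreen fluorescence while keeping mScarlet-I. The commonly quoted pKa values look alike, but those reported in yeast are about 5.4 and 4.0, respectively. At pH 5, that predicts a roughly threefold fall in green/red with no change in promoter activity.

Her low gate may therefore collect acidic cells. Because these also survive and regrow less well, sequencing could yield convincing differences that she would wrongly attribute to her metabolite. Scaling to a control median would leave the same cells in the gate, and exchanging the colors would move them to the high gate. The sort should wait until she has done the following.

1. Rebuild the sensor with mScarlet-I behind the responsive promoter. This is the essential change. Retest it with a known stimulus, since a new fluorophore can alter performance.
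2. Gate out doublets and budding cells, and score each remaining cell as red fluorescence height divided by forward-scatter height (FSC-H). Size is a useful, though incomplete, proxy for general expression.
3. Starve constitutive controls for both proteins identically. Red should correlate with FSC-H, and red/FSC-H should have one peak. Quenching is an inference, so this check matters. If constitutive green splits, a matching split in her sensor says nothing reliable about the metabolite.
4. Add pHluorin2 to the red sensor strain, leaving out mNeonGreen because their spectra overlap. Divide violet-excited by blue-excited green emission, and read low values as acidic.
5. At about four and eight hours, fit a two-component Gaussian mixture to that pH signal and compare red/FSC-H between the groups.

If sensor differences remain, she can draw new gates on red/FSC-H. She should record the pH makeup of each fraction, since growth differences will also shape its transcriptome.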